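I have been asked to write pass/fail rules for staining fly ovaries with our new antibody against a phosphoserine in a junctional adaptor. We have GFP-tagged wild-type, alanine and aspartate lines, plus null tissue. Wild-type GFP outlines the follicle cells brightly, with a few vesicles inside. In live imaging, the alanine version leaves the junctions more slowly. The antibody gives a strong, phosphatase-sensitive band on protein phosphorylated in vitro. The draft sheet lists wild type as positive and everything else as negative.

The slow departure of the alanine version is the telling detail. If phosphorylation accompanies leaving the junction, the modified protein may be a brief internal pool. GFP reports all the protein, so the brightest outlines could be unstained in a perfectly good run. The band only shows that the antibody binds the phosphorylated form when it is present.

The draft could also be wrong about aspartate. Some phosphopeptide antibodies bind that mimic well, and no phosphatase can erase it, so it may stain where wild type does not.

Here is my plan.

1. I will blot phosphorylated wild-type, phosphatase-treated, alanine and aspartate proteins together. If the mimic is recognized while the dephosphorylated and alanine forms are weak or blank, I will try it as a positive for detection only. Many antibodies ignore mimics.
2. I will find a trafficking block that visibly accumulates GFP inside these cells. Brefeldin A will only help if this route is sensitive to it.
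3. I will stain treated and untreated wild type, measuring intensity and colocalization with GFP separately at junctions and in the interior. This comparison matters most.
4. I will give the same treatment to the alanine line and to null tissue that also lacks any relatives sharing the epitope. Endogenous protein could stain in the alanine line, so I must check it.
5. I will compare mimic and wild-type junctions. Staining of the mimic there argues against poor penetration.
6. I will set thresholds from these controls across independent runs.

If this validates, a run passes when mimic staining follows GFP, treated wild type gains GFP-associated internal signal, and treated negatives show no comparable gain. It fails if established positives fail or negatives reproduce their pattern. Blank untreated junctions will not fail it.

The approach rests on one antibody and overexpressed protein, so my controls must confirm it here. Treatment could induce phosphorylation and epitopes can be masked, so I will not claim that phosphorylation causes release.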